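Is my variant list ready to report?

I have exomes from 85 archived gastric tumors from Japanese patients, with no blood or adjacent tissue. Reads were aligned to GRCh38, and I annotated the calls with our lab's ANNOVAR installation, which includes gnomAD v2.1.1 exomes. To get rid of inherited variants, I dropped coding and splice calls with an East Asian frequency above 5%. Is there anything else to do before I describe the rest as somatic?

Best answer: Update your frequency sources first. A large database estimates common frequencies precisely only for alleles it lists. Even an allele most of your patients carry can be missing, possibly through liftover or indel calling, and it will look like a recurrent mutation.

Normalize your calls and reannotate, keeping missing values distinct from zero. Remove anything above 5% in ancestry-matched data from any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel. Look up recurrent survivors in a second local resource.

Moving to v4 exomes alone could remove roughly a quarter more variants. The evidence for that size is narrow, so run identical calls through both releases and calculate 100 × (new removed − old removed) / old removed.

Inspect quality flags and allele numbers for the extra removals, since real mutations can be lost too. Flag a survivor as possibly germline if over half its carriers have allele fractions of 40–60%. Finally, call the rest candidates, because confirming somatic status takes matched normals.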